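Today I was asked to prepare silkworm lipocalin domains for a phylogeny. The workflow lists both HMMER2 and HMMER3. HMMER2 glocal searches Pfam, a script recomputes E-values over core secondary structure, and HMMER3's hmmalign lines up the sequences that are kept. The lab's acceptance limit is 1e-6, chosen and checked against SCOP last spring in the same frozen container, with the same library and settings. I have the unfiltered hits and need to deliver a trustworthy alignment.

Seeing both programs next to a core rescoring script makes me pause. When HMMER2 glocal and HMMER3 local each supply hits, their fold-critical E-values cannot be treated as interchangeable. The wrong-superfamily hits reported by HMMER3 tend to look more significant, and each search needs its own empirical limit.

So which program supplies my hits? Only HMMER2 does. HMMER3 comes in after selection, and hmmalign neither searches for matches nor assigns E-values. There is just one population of scores, and our limit was calibrated for it. The container, library and settings have not changed, so I can follow the workflow as written.

1. I will pull out the hits to our lipocalin models, including all the relevant families so that I do not lose a branch of the tree.
2. I will keep those with core E ≤ 1e-6, as the lab always does.
3. Where related models match the same stretch of a protein, I will keep the best match, so that each domain appears once.
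4. I will choose one isoform per gene, since splice variants could otherwise be mistaken for duplications.
5. I will extract the domain sequences at their reported coordinates and align them to one suitable lipocalin profile with hmmalign.
6. I will look through the alignment for truncated gene models and long gaps, and remove the insertion columns, whose residues hmmalign does not align to one another.
7. I will save the accepted identifiers, the number removed at each stage, the container version and the limit alongside the alignment.

For the methods paragraph, I will write that domains were detected with HMMER2 glocal, filtered on their core E-values at the established threshold, and aligned with HMMER3. I can start the filtering this afternoon.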